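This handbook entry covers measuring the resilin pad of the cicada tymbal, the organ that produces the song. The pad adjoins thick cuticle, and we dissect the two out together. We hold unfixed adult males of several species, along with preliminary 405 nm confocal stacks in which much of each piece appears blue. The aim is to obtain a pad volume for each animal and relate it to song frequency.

Chitinous cuticle fluoresces blue at 405 nm, so counting blue voxels risks inflating the pad. Mark resilin with Acridine Orange instead. The dye is not chemically specific, and its support comes from visual agreement with established markers in froghoppers and planthoppers, so validate it in each cicada species.

1. Remove muscle, which obscures the pad. Dissect it away, or use hyaluronidase and trypsin at 0.5 mg/ml for five hours at 37°C, with sonication towards the end. Test a spare pad first, because this resilin may not resist trypsin. Avoid proteinase K and collagenase, which digest resilin.
2. Photograph each unstained piece under wide-field ultraviolet through a DAPI filter set, to locate the resilin independently.
3. Incubate overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. This supplies the contrast on which the measurement depends. Leave out Calcofluor White, whose emission overlaps resilin's own.
4. Dehydrate in ethanol and mount in methyl salicylate to see deeper. Verify on one piece that the dye remains.
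5. Record resilin at 488 nm excitation and 520–580 nm emission, and cuticle at 405 nm and 410–465 nm. Set the dye channel's offset on an unstained piece, because cuticle contributes some light there.
6. Use 2 µm steps at 10×/0.45 or 1 µm steps at 25×/0.8. For air objectives, multiply the z-spacing by about 1.54, or you will lose roughly a third of the volume.
7. Compare the staining with the photographs, and proceed only if they agree. To check buried layers, cut 300 µm vibratome sections from a spare piece in 8% agarose.
8. Segment the dye signal first and call the remaining blue material cuticle, since blue alone cannot identify either. Multiply counts by the corrected voxel volume, and vary the threshold to see how firm the answer is.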